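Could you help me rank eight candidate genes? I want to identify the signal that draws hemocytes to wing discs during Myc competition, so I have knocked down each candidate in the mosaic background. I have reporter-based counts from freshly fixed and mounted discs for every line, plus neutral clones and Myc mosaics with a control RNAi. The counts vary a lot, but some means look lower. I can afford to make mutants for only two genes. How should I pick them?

Most people would rank the means against the control RNAi and take the lowest two. Here that could rank noise. Directly mounted discs carry a large, irregular background of casually attached hemocytes, so first establish an assay that separates your two controls.

1. Keep the reporter, preferably a nuclear one. Fix for 30 minutes at room temperature in 4% paraformaldehyde.
2. Titrate washing with neutral discs and control RNAi Myc mosaics. Use 10-minute changes of PBS with 0.1% Tween-20 under gentle rotation, since standing in buffer may not dislodge loose cells. Mount a batch before washing and after each of five changes.
3. Graph counts against washes. Choose a point where neutral discs reliably carry just a few cells and Myc discs clearly carry more, probably at three or four. Neutral discs should lose proportionally more. That can look like a handling bias, but retention is the very phenotype you are screening. Findings elsewhere are mixed, so confirm that this window exists before proceeding.
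4. If you need antibodies, count all washes and agitated incubations, and compare the complete stain with the reporter curve. Rough processing can strip recruited cells and make every knockdown look bare.
5. Repeat the eight knockdowns with fresh larvae and identical washing, including both controls in each batch.
6. Inspect those controls before ranking. High, erratic neutral counts suggest underwashing. Nearly empty discs in both controls suggest overwashing. Repeat such batches.
7. Measure hemocyte nuclear area. A knockdown that reduces recruitment should also reduce the population with large, apparently flattened nuclei, which you can look for in your existing images.

Choose the two genes whose knockdown reproducibly brings counts closest to neutral levels, after checking that competition still occurs. Describe the outcome as wash-resistant hemocytes per disc, stating wash number, time and agitation. It does not directly measure adhesion or all contacts in vivo.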